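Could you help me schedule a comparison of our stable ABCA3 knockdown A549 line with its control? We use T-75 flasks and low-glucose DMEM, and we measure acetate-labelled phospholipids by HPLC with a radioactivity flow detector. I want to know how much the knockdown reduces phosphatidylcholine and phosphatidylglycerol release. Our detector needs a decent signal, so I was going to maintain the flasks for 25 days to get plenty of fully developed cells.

Aim for day 7, and pool extracts from replicate flasks if you need more signal. Control cells should then be near their highest ABCA3 expression and secretion per unit protein. Waiting until day 25 leaves even controls making almost no phosphatidylglycerol, while dying cells spill membrane lipid into the medium. Both effects could hide your knockdown's phenotype, however developed the monolayers look, and HPLC cannot tell how a lipid left the cell.

Put about 225,000 cells in each flask with 10% serum, and feed on day 3. Two days later, withdraw serum and add carbon-14 acetate to 0.5 µCi/mL. After 48 hours, extract medium and cells separately.

For each phospholipid, convert the peak to counts per millilitre of original medium, multiply by the volume collected, and divide by the corresponding cell protein. Compare total cellular incorporation too, and run annexin V with propidium iodide on unlabelled cultures of both lines.

This timing has a narrow evidence base and your lines may grow differently, so pilot days 4, 7 and 10 in each.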